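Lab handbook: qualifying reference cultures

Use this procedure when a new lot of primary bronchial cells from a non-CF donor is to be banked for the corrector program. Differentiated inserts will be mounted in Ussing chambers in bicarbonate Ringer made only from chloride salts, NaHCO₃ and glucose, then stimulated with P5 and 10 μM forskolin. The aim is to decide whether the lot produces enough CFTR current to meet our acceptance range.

Phosphate-free baths reduce stimulated current from corrector-rescued F508del-CFTR but have no detectable effect on strongly stimulated wild-type CFTR. These donor cells are wild-type and receive forskolin plus P5, so the listed Ringer is suitable as written.

1. Equilibrate several inserts in warm, gassed Ringer and check their resistance, because damaged layers give unreliable recordings.
2. Apply 10 μM amiloride to the apical side, so that sodium channel current does not obscure the response.
3. Give forskolin and P5 and wait until the trace is flat, so that all inserts are read at a comparable stage.
4. Apply CFTRinh-172 and measure the drop, which identifies the current carried by CFTR.
5. Average the replicates and log the solution used, so that lots are compared under the same conditions.
6. Compare the mean with the acceptance range, taking a low value at face value, since missing phosphate would not account for it. Bank the lot if it passes, and reject it if intact inserts consistently fall short.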